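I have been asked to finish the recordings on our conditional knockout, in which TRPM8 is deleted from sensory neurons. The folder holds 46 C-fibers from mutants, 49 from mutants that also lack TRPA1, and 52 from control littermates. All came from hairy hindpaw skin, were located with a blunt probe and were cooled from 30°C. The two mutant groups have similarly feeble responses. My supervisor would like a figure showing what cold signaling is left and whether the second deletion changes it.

Each of these units got into the folder because someone pressed the skin and heard it fire. Fiber types therefore arrived roughly in proportion to their numbers among mechanosensitive units, however strongly they responded to cold. With 46 draws, an unseen type could be as common as 3/46, or about 6.5%. That leaves room for a few vigorous fibers, even mechanosensitive ones, that persist in one mutant and vanish in the other. I could compare conduction velocities and von Frey thresholds, but agreement would not tell me whether anything was missed.

What I mainly need is a separate hunt with ice in all three groups. I will reserve the probe-found units for the percentage that respond.

Our 30°C bath could mask fibers that activate in the low thirties, so I will use 33–35°C, with faster flow to rewarm the skin. I will tease each filament down to C-fiber activity with one to five mechanical fields, and set the gain on those so that I can see small spikes. Next I will hover a 1 cm³ cube slowly over the corium without contact. Wherever brisk firing starts at once and dies soon after withdrawal, I will place a ring, check that I have one unit and wait for rewarming. A 60-second ramp to about 7°C follows, and then a mechanical test to separate nociceptors from pure thermoreceptors.

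Hits may be scarce, so I am budgeting at least 100 filaments per group. Blank and multi-unit filaments must be written down too, since incidence means positives divided by all those tested.

For each unit I want total spikes, peak rate, threshold and static fraction, meaning near-plateau spikes over all spikes. My temperature trace will set that window. The figure will show the searches apart, because ice selects lively fibers, and I need fresh probe-found units at the warmer baseline for a fair comparison. If only the double mutant lacks strong responders after similar effort, the counts will still be thin. I would try a TRPA1 antagonist on the single mutant's strong responders before believing it.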